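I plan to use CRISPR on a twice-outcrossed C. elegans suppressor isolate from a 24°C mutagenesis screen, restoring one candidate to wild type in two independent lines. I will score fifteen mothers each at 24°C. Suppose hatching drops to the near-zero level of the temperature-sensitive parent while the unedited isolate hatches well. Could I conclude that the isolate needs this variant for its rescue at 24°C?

A near-zero reading at one test strength calls for care, since real activity can lie hidden beneath a threshold. A bacterial memory switch, for instance, can ignore a short pulse at the usual inducer dose and record it at a higher one. Likewise, a suppressor rebuilt alone may seem useless at the screening temperature, probably for lack of helper variants.

That misleads you only if you read dead embryos as proof that no suppressing activity exists. Your revertants might well retain weak helpers, but you are asking whether the isolate can manage at 24°C without this variant. Nothing they did at another temperature would change that answer.

So yes. Run both revertants beside the isolate and parent at 24°C as planned, and if both lose rescue, report the variant as necessary in that isolate at that temperature.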